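When does a small response fail to show that a treatment is unimportant? In tobacco cell lysate, an engineered enzyme is added to load the unnatural amino acid azido-phenylalanine onto transfer RNA. Yet the amino acid enters protein without it, probably through the plant's own enzymes. Even a good enzyme preparation might therefore add little.

Similarly, medium containing human platelet lysate can activate interferon signalling in glioblastoma cells, through an unidentified ingredient. A compound that stimulates this pathway probably looks feeble against such wells. In each assay, something already present does the work of the addition.

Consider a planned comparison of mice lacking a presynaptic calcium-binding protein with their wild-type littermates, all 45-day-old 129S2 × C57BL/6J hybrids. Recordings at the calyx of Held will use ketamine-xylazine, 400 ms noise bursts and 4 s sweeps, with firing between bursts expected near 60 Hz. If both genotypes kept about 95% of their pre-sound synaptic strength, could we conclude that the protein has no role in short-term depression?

The reference period contains the same kind of activity as the test period, and an effect present in both largely drops out of their ratio. Sound corresponds to the added enzyme or compound, and spontaneous spikes to whatever each lysate contributes. Hybrid synapses are probably tonically depressed before the burst begins. With so little further depression available, the genotypes could look alike even if the protein mattered greatly. The conclusion would not follow.

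To obtain an informative comparison, breed the littermates on pure C57BL/6J, where spontaneous firing averages 20–26 Hz. Record at 30–60 days after confirming normal hearing. Plot each cell's remaining strength against its spontaneous rate, and compare genotypes separately below and above 20 Hz, since pooling can dilute a difference. Confirm that spontaneous and evoked rates are similar between genotypes. Take a negative result seriously only once quiet wild-type cells fall to about 60% of baseline.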